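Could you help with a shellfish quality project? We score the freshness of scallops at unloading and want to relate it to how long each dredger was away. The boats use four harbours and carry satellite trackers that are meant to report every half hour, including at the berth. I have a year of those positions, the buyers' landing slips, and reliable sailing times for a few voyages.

Recover unrecorded harbour visits first. Trackers can go quiet at the berth, so splitting on harbour polygons can assign fresh scallops to two voyages joined together, and marking the gap supplies no duration.

Subtract from each silence the steaming time from the last position to harbour and out to the next. If the boat was heading in, reappears heading out and had time to unload, split there and check the landing slips. Calibrate each harbour's thresholds on your known voyages. Add steaming time to the last position's timestamp for arrival, and subtract it from the next for departure.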